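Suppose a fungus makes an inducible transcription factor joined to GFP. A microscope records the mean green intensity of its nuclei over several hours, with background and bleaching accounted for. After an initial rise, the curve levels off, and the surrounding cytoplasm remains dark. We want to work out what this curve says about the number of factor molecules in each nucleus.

Nuclear brightness is proportional to F + G, where F is fluorescent intact fusion and G is released GFP. Proteolysis can spare GFP, converting F into G. If G stays nuclear, as it apparently can, the sum holds steady and the cytoplasm stays dark while F falls.

Finding F requires separation by size. Freeze biomass at each imaging time, run an equally loaded anti-GFP Western blot, and divide the full-length signal by all GFP-specific bands, including free GFP near 27 kDa. If this fraction falls, measure abundance from the loading-normalized full-length band.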